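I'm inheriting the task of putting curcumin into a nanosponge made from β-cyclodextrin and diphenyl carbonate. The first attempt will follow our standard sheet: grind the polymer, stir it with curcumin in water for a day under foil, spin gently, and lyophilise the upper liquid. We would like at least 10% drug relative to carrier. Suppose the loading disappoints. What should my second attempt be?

Adding more drug is tempting, but the liquid will already be saturated at a tiny concentration. Beyond saturation, extra powder raises nothing that the host can use, since a crosslinked solid probably accepts molecules only from solution. A better solvent can then win even while it loosens each binding interaction.

Curcumin scarcely dissolves in water, so the polymer would be starved, and our spin would put some of the loaded material in the waste. I could spend weeks adjusting ratios and still wrongly write off the batch.

So I'll change the solvent and keep the solid. An ethanol soak with filtration can improve on our sort of procedure about tenfold, although I have to establish the gain for curcumin myself. A few milligrams of polymer in absolute ethanol will show whether it stays insoluble and filterable. The starting recipe is 10 mg/mL drug with 5 mg/mL carrier, but complete dissolution comes first, so I'll lower the concentration or try another volatile solvent if crystals remain. After 48 hours under foil, I'll filter and dry for three days at 25 °C. I'll run water and 50% ethanol with matching recovery, calculate 100 × drug mass / carrier mass, and compare the winner with a physical mixture to check that the curcumin is inside.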